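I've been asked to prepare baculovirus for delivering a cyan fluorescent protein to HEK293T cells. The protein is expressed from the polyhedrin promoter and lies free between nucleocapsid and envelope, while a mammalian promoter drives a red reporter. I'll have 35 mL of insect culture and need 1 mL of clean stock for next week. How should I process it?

The obvious worry is mistaking newly made cyan protein for delivered protein, but polyhedrin is insect-specific, so I can put that aside.

What matters more is that nothing anchors the cargo during cleanup. Purification can shed a weakly held part while the usual assay stays healthy. Bacterial formate hydrogenlyase, purified without oxygen under some hydrogen, keeps its hydrogenase activity yet loses nearly all of a loose subunit, for reasons still unproven. My red titre could be equally comforting, and I'd wrongly decide that cyan protein packages badly.

The known hazard here is filtering the concentrate, which can wreck protein delivery while scarcely touching titre, probably through envelope shear. I'll clarify at 4,000 × g for 10 minutes and use 0.45 µm PVDF on the dilute supernatant only. Then I'll pellet in sterile tubes at 80,000 × g for 90 minutes, resuspend gently in 1 mL of ice-cold sterile PBS and aliquot directly. I'll culture a sample for contamination and judge the handling by cellular cyan fluorescence at 4–8 hours.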